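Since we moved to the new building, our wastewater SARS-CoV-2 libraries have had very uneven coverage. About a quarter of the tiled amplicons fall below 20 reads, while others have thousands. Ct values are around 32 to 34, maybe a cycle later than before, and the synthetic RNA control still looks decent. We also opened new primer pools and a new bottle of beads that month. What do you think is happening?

My best bet is too little intact template. At Ct 32 to 34, few copies enter each reaction, so losing another half can cause dropouts. The move may have added thawing, transit time or poorer extraction, and a clean, concentrated control would hide that. The new primer pools are the next suspect, followed by primer mismatches in circulating variants. Beads are less likely, unless you also use them for extraction.

Look at your existing coverage first. Dropouts that vary between samples suggest low input. The same amplicons failing, and dipping in the control, implicate the pools, so remake or replace them. Consistent failures only in wastewater suggest mismatches, which call for an updated scheme.

Then run a good pre-move extract, a recent extract and the control diluted to Ct 33, in duplicate, with old and new pools if available. Split one PCR product between bead lots to compare recovery. Also check a fivefold extract dilution by qPCR: a shift well under 2.3 cycles indicates inhibition and calls for an extra cleanup.

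If input is the problem, check freezer temperatures and process control recovery, concentrate more wastewater and reverse transcribe fresh RNA. Meanwhile, pooling two or three independent RT-PCRs per sample usually fills more gaps than sequencing deeper.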